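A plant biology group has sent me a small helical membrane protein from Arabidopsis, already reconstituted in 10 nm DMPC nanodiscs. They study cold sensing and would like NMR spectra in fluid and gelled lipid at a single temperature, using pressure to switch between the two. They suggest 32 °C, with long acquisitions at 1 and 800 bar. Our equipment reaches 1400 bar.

Most people would start from DMPC alone, calculate 60 × (32 − 25) = 420 bar, and accept 800 bar as safely gelled. That leaves out the protein's effect on the few lipid shells around it. A small barrel can raise the midpoint by 600–650 bar, as though the lipid melted 10 °C lower. A similar delay here would put it near 1050 bar, leaving both acquisitions mostly fluid.

I want the midpoint near 700 bar, halfway up our range. With the offset included, that suggests 26 °C. However, a helical protein with a different hydrophobic thickness could shift the transition by another amount, or even the other way.

I will therefore scout loaded and empty discs first, taking a proton spectrum after 15 minutes at each 100 bar increment. If the chain signals stay strong without an inflection, I will cool, and if they start weak, I will warm. The inflection should climb with temperature and disappear in a low-melting unsaturated analog.

The long acquisitions will bracket the loaded-disc transition. I will also tell the group that, judging from simulations, the lipids touching their protein probably stay disordered in both.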